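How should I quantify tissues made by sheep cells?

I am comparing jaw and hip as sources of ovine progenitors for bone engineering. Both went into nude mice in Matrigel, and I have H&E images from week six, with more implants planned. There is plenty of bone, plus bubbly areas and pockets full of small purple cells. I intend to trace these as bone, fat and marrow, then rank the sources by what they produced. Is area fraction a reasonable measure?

Tracing those images now could credit your sheep cells with fat that does not exist and marrow that is really inflammation. Retained Matrigel can look just as bubbly as adipose tissue, so the entire fat fraction could be false. Area is fine once the categories are verified.

**Spend most of your effort on the bubbles.** Perilipin immunostaining will work on the blocks you have. Oil Red O needs frozen material from your next implants, since paraffin solvents strip out lipid. For each stain, handle a piece of sheep fat the same way, which also checks that the antibody recognizes sheep protein.

A perilipin ring with corroborating lipid means an adipocyte. Two negatives with good controls mean a non-adipocytic space, most likely gel. Without staining, label the spaces unidentified and leave fat out of the ranking. The gel interpretation was reached by elimination in one kind of graft, so see whether cell-free plugs give you similar bubbles. Real ossicle fat does occur, and cells that made none here might do so elsewhere.

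**Check the purple pockets against mouse marrow.** You need red cell, granulocyte and lymphoid precursors, along with megakaryocytes and blood-containing sinusoids. Vascular endomucin and stromal CXCL12 are useful extras. On fresh implants, run flow for LSK cells (lineage-negative, Sca-1-positive, c-Kit-positive), adding CD34 and CD16/32 for myeloid and erythroid progenitors. Plan enough events for a late LSK frequency of roughly a tenth of a percent. Ideally, sample several ages to confirm that progenitors outlast the initial neutrophil and macrophage influx.

**Work out whose tissue it is.** Co-stain a validated sheep-specific marker with osteopontin for bone and collagen II for cartilage, seeking the latter at one to two weeks, before it is replaced. Expect the blood cells to carry mouse CD45. Rank your sources only on verified sheep tissues, and call the pockets "marrow-like" unless long-term reconstitution demonstrates niche function.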